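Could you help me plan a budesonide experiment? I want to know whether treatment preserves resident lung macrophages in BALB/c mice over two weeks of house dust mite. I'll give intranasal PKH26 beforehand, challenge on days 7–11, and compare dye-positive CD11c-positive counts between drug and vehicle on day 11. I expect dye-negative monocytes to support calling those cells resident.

Exclude dendritic cells before calculating any drug effect. Cells in their gate turn transiently positive during challenges even though monocytes and granulocytes stay essentially negative, so your count could mistake a change there for macrophage preservation.

Separate CD68-high macrophages from CD68-low dendritic cells. Check the latter on days 8 and 11 in both arms, with time-matched dye-plus-saline controls and dye-free allergen controls for thresholds.

Add an early harvest, expecting about four fifths labeling in both alveolar and interstitial gates. Then compare budesonide with vehicle within each compartment, relative to its own baseline.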